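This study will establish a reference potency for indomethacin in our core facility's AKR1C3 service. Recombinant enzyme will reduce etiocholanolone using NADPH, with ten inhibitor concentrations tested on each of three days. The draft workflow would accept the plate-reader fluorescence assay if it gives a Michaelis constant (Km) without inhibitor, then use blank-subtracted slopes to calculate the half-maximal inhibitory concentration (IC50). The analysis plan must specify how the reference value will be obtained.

Primary measurement. The reference value will come from 5β-androstane-3α,17β-diol, the reaction product, quantified by gas chromatography–mass spectrometry on a quadrupole time-of-flight instrument.

Rationale. The draft acceptance rule would pass an unsuitable assay. AKR1C3 with etiocholanolone gives a Km by fluorescence, yet in indomethacin titrations some enzyme-free blanks decline more steeply than the reactions, most notably at high doses. Corrected activities range from negative to well over 100% and define no IC50. Although the mechanism is unsettled, product measurement gives clean blanks and a curve that can be fitted.

Incubation. Reactions will contain 1.03 µM enzyme, 12 µM NADPH, 7 µM etiocholanolone and 0.1–100 µM indomethacin in 0.1 M phosphate-buffered saline (PBS) at 37 °C. Each day's set will include blanks without enzyme and uninhibited controls with equal solvent. We will add 200 µL cold acetonitrile at 1000 seconds, or earlier if a preliminary time course shows that product accumulation bends before then.

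Sample preparation. Each sample will receive 10 µL of 0.1 g/L methyltestosterone as internal standard. After centrifugation, the supernatant will be extracted with 1 mL PBS and 5 mL tert-butyl methyl ether. The dried ether extract will be heated at 75 °C for 30 minutes in 50 µL of the silylating mixture MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).

Calculation. Peak-area ratios of product to internal standard will be converted to amounts using product standards. Percent activity will equal 100 times the amount at each dose divided by the mean amount in that day's uninhibited controls. We will fit a sigmoid against log concentration for each day.

Reporting. Fluorescence will serve only to confirm that uninhibited enzyme is active. The facility will adopt the geometric mean of the three product-based IC50 values.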